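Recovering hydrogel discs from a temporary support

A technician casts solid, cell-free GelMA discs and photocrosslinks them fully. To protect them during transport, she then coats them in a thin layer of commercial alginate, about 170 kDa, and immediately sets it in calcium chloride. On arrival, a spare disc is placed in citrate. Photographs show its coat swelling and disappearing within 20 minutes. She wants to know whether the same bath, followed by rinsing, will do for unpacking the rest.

A coat disappears in such photographs because citrate captures the calcium that joins its chains, which then disperse into the surrounding liquid. Whether dissolution also means removal depends on what lies between those chains and the bath.

When GelMA is cured around alginate particles, long chains can stay inside for days, probably restrained by the network. That arrangement calls for first reducing the alginate to about 16 kDa by three days of stirring at 80 °C.

Here, the discs were cured before they met the alginate. The coat lies on the outside, with no network to cross, so heating the alginate would serve no purpose and the ordinary wash is appropriate.

The technician should immerse the discs in plenty of 55 mM sodium citrate in phosphate-buffered saline at 37 °C, agitate gently until the coats are gone, and rinse in several changes of fresh buffer. Experience with alginate removal differs among laboratories, and she can confirm her wash by imaging a spare disc coated with fluorescein-labeled alginate before and after treatment.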